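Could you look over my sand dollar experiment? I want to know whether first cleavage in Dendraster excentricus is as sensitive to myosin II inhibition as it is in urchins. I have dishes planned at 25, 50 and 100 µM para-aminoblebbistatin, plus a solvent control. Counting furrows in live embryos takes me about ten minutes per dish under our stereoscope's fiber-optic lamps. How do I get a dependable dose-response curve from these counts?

Do your counting on fixed samples, because ten minutes under bright lamps could change the answer. In purple urchins, 5–7 minutes of intense white light can restart cleavage in 100 µM drug, its photostable reputation notwithstanding. The same response would make your sand dollars seem resistant.

1. Mix each dose with rapid vortexing and add it well ahead of cleavage, shortening the urchin lead time of an hour if your embryos develop faster.
2. Put all treated dishes in a dark incubator and watch only the solvent control.
3. At one set time after the controls divide, fix every dose under dim light.
4. Plot furrowing and finished division separately, since partial inhibition can allow furrows that later fail.

The light effect is known only qualitatively, from one species, so test it in yours. Split an arrested sample, illuminate half at full power for several different durations, and keep the rest covered at the same measured temperature. Prompt furrowing confined to the lit embryos would show that live counting distorts your curve.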